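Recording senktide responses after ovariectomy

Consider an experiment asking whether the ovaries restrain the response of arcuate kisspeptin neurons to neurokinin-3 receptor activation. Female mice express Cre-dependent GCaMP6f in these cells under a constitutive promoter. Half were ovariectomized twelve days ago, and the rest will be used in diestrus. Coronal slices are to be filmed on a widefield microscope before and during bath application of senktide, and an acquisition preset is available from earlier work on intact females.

Before adopting the preset, try your highest senktide dose on slices from both groups and inspect the peak frames for saturation. Expect ovariectomized tissue to be several times brighter at rest, even with a constitutive promoter, similar indicator protein and no extra spontaneous events. It also responds more strongly, so illumination suited to intact females can clip its peaks. If no setting serves both groups, fix exposure and gain, dim the light until baseline histograms match, and record the power. The evidence comes from one laboratory, so let your pilot determine how far to dim.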